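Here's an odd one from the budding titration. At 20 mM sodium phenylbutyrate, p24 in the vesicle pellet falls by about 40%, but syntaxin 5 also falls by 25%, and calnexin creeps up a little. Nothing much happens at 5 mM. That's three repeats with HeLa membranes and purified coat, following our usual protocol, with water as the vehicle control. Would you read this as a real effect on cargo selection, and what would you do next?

Possibly, but I wouldn't call it selective yet. Normalised to syntaxin 5, p24 falls only 20%. Blocking the Sec24 B site can lower vesicle yield and let calnexin in, but salt or membrane damage could look similar.

Does your usual buffer contain acetate, as B88 and KHM do? Acetate binds the same B-site arginines as phenylbutyrate and may mask its effect. I would do the following:

1. Compare your buffer with 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2 at matched ionic strength, with and without drug. Use chloride for the final membrane wash and coat stocks too.
2. Check the reaction pH, and replace water with matched sodium chloride, avoiding sodium acetate. Similar losses would indicate a salt effect.
3. Run 0 and 20 mM drug without coat or with GDP-locked Sar1, using ribophorin I as the contamination marker. If it rises, suspect fragmentation and try floating the vesicles.
4. Titrate 5, 10, 15 and 20 mM. Quantify against an input dilution series, subtracting the matched no-coat background. Correct for yield with B-site-independent cargoes: Sec22b for Sec24A/B, or syntaxin 5, membrin, Erv46 and Rer1 for Sec24D.

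I would believe selectivity if corrected p24 falls while ribophorin I stays low and salt does nothing. A B-site mutant such as Sec24D L750W defines complete blockade. If everything moves together, test in chloride whether the drug displaces Sec23/24 from immobilised p24 tail, which takes membranes out of the question.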